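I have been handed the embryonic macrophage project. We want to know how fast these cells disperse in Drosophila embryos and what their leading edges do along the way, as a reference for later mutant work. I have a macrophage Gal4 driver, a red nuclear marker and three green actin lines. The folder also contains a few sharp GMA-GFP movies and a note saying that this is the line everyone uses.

Before I call anything a reference speed, I need to know whether the label changes it. In pupal fat body with Lsp2-Gal4, LifeAct-GFP leaves speed without significant change, while Utrophin-GFP and GMA-GFP both disturb it. GMA-GFP lacks the visible actin defects of Utrophin-GFP, so sharp movies and popularity settle nothing for me.

That ranking covers only one cell type, stage and driver. LifeAct causes defects in some other tissues, so here it is merely a candidate.

I will express the nuclear marker alone and with each actin line, keeping driver, stage, region and frame interval fixed. Tracking nuclei gives me the same readout in all four groups. Movie length and sampling will have to suit macrophages. I will divide each corrected path length by its duration, average by embryo, and calculate reporter mean over control mean minus one, with embryos as replicates for the confidence interval. Then I will inspect protrusion dynamics by confocal. The line I keep must show normal behaviour and a bias well below the mutant effects we care about.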